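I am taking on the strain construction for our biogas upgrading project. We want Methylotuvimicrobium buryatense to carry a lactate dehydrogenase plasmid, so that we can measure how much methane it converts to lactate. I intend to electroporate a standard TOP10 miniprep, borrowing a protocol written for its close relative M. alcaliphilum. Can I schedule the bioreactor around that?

Not yet. TOP10-derived plasmid gives no colonies when electroporated into M. buryatense. Nor can I assume that unmethylated DNA will rescue it, given that in M. alcaliphilum a plasmid that works from TOP10F fails from Dcm⁻ and Dam⁻ Dcm⁻ hosts. I'll prepare mine in TOP10F and GM272, electroporate 1 µg of each in parallel three times with a no-DNA control, and plate every cell. I'll adopt a source only if it repeatedly does better, turn to conjugation if both fail, and book the reactor once I have confirmed transformants.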